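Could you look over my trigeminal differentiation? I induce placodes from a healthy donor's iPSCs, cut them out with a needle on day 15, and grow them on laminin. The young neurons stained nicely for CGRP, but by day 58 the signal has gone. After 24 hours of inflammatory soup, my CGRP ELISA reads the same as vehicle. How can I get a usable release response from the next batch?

Readings like these arise when placodes are separated from the flat cells around them. Those neighbors appear to maintain peptidergic identity, so excised placodes express CGRP briefly and then mature into non-peptidergic neurons.

Next time, put the needle away and passage everything. On day 15, gently dissociate the whole dish with Accutase and seed 200,000 total cells/cm² on Matrigel, with 2 µM forskolin in your maturation medium. From day 55, repeat the stain and soup challenge, keeping forskolin equal across wells. Evidence for this approach is limited, so try one plate first.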